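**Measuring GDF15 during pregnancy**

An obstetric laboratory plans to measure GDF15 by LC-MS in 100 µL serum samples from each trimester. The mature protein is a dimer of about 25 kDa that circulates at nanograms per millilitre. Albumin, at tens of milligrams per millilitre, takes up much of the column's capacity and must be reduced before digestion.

Dilute the serum with 100 µL of pure water and mix in 300 µL of acetonitrile. Bath-sonicate for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and vacuum-dry the supernatant. Most abundant proteins should fall by around nine-tenths or more.

The choice of water matters most. At 60–65% acetonitrile with little salt, the bulk proteins are insoluble while small ones remain dissolved. Phosphate or PBS, although seemingly protective, makes small proteins precipitate earlier and removes this separation. A gentler 50% mixture carries over extra albumin, while 80% offers no better depletion. Urea is unnecessary because the solvent is itself partly denaturing.

These boundaries rest on limited evidence and depend on dilution. Before processing patient material, run a pool at 45–70% in five-point increments, checking pellets and supernatants by stained gel and GDF15 immunoblot. Adopt the lowest percentage that removes albumin without losing GDF15, and increase the water if none qualifies. Concentrations near 1 ng/mL may also require a size-exclusion step.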